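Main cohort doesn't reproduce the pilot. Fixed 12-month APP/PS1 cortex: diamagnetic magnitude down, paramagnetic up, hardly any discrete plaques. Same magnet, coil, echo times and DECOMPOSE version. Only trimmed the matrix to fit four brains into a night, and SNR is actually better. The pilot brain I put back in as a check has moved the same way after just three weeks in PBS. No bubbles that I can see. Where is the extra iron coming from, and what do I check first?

There's almost certainly no extra iron. My bet is the trimmed matrix: at the same field of view it means larger voxels, which also explains the better SNR. In fixed, plaque-rich cortex, coarser voxels can raise DECOMPOSE's paramagnetic component while lowering the diamagnetic magnitude, which mimics added iron. That's probably because small, mainly diamagnetic plaques get averaged into the surrounding tissue and their fields are poorly sampled.

1. Compare voxel sizes in the headers, then crop the original pilot's k-space to the new matrix and rerun the whole pipeline, with kernel sizes fixed in physical units. Averaging the finished maps would miss the bias. If the plaques vanish and both components shift as in your rescan, you have your answer without scanning.
2. If that doesn't reproduce it, rescan the pilot brain alone with both protocols in one session, at the pilot's temperature. If the original protocol restores the result, check the trimmed version for wraparound, tight masks and changed background removal or referencing. Process each brain separately.
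3. If both scans differ from the original, suspect storage. PBS washes out fixative and changes relaxation, which can alter the fit without adding iron. Give every brain the same fixation and washout time.

If it is resolution, go back to the pilot voxel size, since zero filling won't recover the plaques and there's no general correction factor. Save time with a cortical slab or by scanning brains together if the coil allows. Failing that, rescan a balanced subset and confirm with amyloid and DAB-enhanced Perls staining. The coarse scans can still serve for comparing regional R2* and bulk susceptibility at matched resolution, but don't pool them with the pilot, as even bulk susceptibility shifts with voxel size.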